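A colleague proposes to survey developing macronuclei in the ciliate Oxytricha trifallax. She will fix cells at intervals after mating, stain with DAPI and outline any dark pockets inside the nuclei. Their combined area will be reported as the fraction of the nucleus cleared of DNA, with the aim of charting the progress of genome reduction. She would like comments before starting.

A DAPI image records where dye binds and fluoresces, so a dark pocket can reflect either scarce DNA or DNA that stains weakly. The proposal allows only for the first. In Tetrahymena thermophila, Pdd1p-positive bodies in new macronuclei are DAPI-poor 14–16 hours after mixing, yet they contain DNA and give intense anti-DNA immunofluorescence. The same mismatch is unproven in Oxytricha, but it would undermine a measurement of "cleared" area.

The first thing to try is an anti-DNA antibody on the stages with the most obvious pockets. She should transfer the DAPI outlines to the antibody image and compare the signal inside each with that just outside. One slide should receive DNase and another should go without the anti-DNA antibody. Any fluorescence surviving in that channel needs explaining before she continues.

Pockets with specific antibody labeling should be excluded from the cleared total, though their brightness should not be read as DNA quantity. I recommend naming the measurement "DAPI-dim area" and completing the antibody check before the full survey.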